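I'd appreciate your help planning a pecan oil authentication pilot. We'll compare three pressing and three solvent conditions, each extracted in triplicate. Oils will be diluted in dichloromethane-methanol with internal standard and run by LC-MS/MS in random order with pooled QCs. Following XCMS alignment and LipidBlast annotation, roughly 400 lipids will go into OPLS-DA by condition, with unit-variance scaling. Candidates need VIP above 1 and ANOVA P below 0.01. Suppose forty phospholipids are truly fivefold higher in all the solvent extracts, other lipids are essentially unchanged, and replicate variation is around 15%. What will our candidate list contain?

Unit-variance scaling gives every lipid the same total variance, so its influence in OPLS-DA depends on how closely it tracks the conditions, regardless of its abundance. VIP is a relative score whose squared values average 1 across all lipids. ANOVA asks, one lipid at a time, whether differences between conditions exceed the replicate scatter. With 18 extracts in six conditions, it has 5 and 12 degrees of freedom.

A fivefold change is about 1.6 on the natural log scale, against replicate noise of about 0.15. That is a separation of roughly ten standard deviations, with nine extracts on each side. Your forty phospholipids will have P values far below 0.01 and will dominate the first predictive component, which separates pressed from solvent-extracted oils. Since they make up only a tenth of the variables, all forty can comfortably have VIP above 1.

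The remaining question is how many unchanged lipids get through by chance. Testing 360 at P below 0.01 gives three or four on average. The VIP filter may remove some, although it uses the same data and tends to favour the same chance patterns. Correlation among lipids will make the number vary, but the expected contamination is at most roughly 8% of the list, which will not obscure the result of a pilot.

Your list should therefore contain essentially all forty phospholipids plus a few chance entries, roughly 40 to 44 candidates altogether. The real ones will be easy to recognise, being about fivefold higher in every solvent condition, while the chance entries will have small fold changes and P values much nearer the cut-off. The phospholipids will distinguish solvent extraction from pressing, with no real separation among the three conditions within either method.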